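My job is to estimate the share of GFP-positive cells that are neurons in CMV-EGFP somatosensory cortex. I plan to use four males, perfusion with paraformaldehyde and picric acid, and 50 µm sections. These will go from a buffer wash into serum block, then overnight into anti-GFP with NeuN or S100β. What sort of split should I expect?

I'm building a ratio from one antibody's success in two populations, after a chemical treatment that alters proteins. If binding sites are obstructed and one population suffers more, the ratio shifts towards the other. ApoE blots have this trouble: secreted protein can carry more sialic acid than cellular protein, and one antibody underreads it, possibly because the sugar covers its site.

My underread population will be astrocytes. I couldn't have deduced that, but it is how this preparation behaves, probably because fixation masks GFP and pushes dim, thin cells below detection. So I expect an inflated neuronal share, by an unknown amount.

I mustn't call astrocytes negative just because the neurons look good. I'll heat one series before blocking (80°C, 15 minutes, 0.1 M Tris at pH 8.0 with 50 mM glycine) and leave the adjacent series unheated. Both get transgene-negative controls and the same confocal settings. If more S100β cells show GFP after heating and the controls stay empty, I'll calculate the split from the heated series.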